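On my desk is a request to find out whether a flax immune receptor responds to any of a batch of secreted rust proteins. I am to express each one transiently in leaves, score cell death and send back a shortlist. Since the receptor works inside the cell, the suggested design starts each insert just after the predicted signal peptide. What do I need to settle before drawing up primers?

The main thing is what a green leaf would entitle me to say. With that design alone, it would be very little. A true rust effector can give little or no death in flax and tobacco as its predicted mature form, while the complete protein gives strong necrosis. I can't simply switch to complete proteins, because in flax an effector can also work only after its signal peptide is taken off. So I need whole coding sequences and two constructs per gene.

I should also read down the predicted lengths. About 15–30 residues is ordinary. Anything unusually long gets staggered cuts, including wherever a second predictor puts the boundary. For a prediction of 36, I'd begin by deleting 20, 26 and 32 residues.

Each shortened insert needs its own in-frame start codon and its stop codon, and they all go in the same 35S vector as the complete ones.

I'll design primers for both forms now, infiltrate with and without the receptor, and shortlist every protein that gives receptor-dependent death in any form.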